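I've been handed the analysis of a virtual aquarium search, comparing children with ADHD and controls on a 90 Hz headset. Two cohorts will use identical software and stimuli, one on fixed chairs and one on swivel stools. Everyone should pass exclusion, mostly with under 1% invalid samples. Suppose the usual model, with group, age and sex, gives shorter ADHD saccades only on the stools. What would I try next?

The first suspect would be different saccade detection settings, but the software is identical. I'm more interested in a setup that could degrade one group's recordings more than the other's. When a readout depends on two things, a difference in either gets attributed to the one we care about. Bacterial surfactant halos mislead this way: a potent producer can make a small ring, probably because its product hardly travels.

Stools may let restless children disturb the tracking. Saccades last roughly five samples, and interruptions probably chop them up, so my apparent ADHD effect could come from the headset.

I mustn't dismiss unequal loss because it's small and everyone passed. Within each cohort, I'd compare percent invalid samples between groups, check overlap, and add it to the model as a continuous slope. That holds even if ADHD produces the loss, since the resulting shortening could be mismeasurement. I'd report both group estimates with intervals. If adjustment removed the difference, I'd call it inseparable from tracking quality rather than disproved, as loss may also follow symptom severity.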